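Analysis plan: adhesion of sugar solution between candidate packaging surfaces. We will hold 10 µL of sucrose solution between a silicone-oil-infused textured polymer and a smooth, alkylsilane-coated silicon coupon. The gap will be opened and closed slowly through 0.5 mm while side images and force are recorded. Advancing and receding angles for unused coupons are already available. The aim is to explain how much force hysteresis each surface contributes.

The primary outcome will be the coupon's angle as a function of gap after oil exposure. Oil can cloak the bridge and reach the coupon, yet wet it only partly and leave a pinning ridge. Assuming either lubrication or unchanged dry angles could then miss half the angle range or more.

1. We will cycle the volume of a sessile drop on a coupon before and after oil reaches it. A wider range will indicate ridge pinning. We will also estimate the oil's own contact angle on the coupon.

2. We will measure angle and contact radius separately at each end, keeping stretching and compression apart. Pinning should appear as an almost constant coupon radius and a sloping angle loop, roughly twice as wide in angle range as when dry. The infused end should slide at a nearly constant angle. Without plateaus, the loop's extremes will not be reported as advancing and receding angles.

3. We will confirm transfer with dyed oil, because the ridge may be too small to image.

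4. We will measure the cloaked tension γ by pendant drop, since the bare solution's value would probably be too high.

5. Simulations will include small ridges at both plates, with γ cos θ = γog cos θog − γod cos θod. Here θ is the apparent angle, og denotes oil–gas and od denotes oil–drop. Oil angles are measured through the oil at the plate. We will solve for θod at each height instead of setting both oil angles to zero.

6. We will compare the sensor with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the contact radius and signed principal curvature radii at the same plate.

7. Plate orientation will stay fixed, since having the infused plate on top can increase hysteresis, probably through gravity-assisted transfer.

The ridge mechanism rests on indirect evidence from one material system at slow speeds. If these coupons sustain a continuous oil film, steps 1 and 2 may show different behavior, and the model will follow those measurements.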